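A low FTMap score is easily misread as "no drug binds here". The program counts clusters of simulated probes in protein pockets, but real receptor pockets often miss the cutoff from soluble proteins, probably because probes are diverted or divided among neighbouring spots.

An empty blot can deceive too. Native claudin-23 may migrate at several times its predicted size, probably in detergent-resistant assemblies, so cutting the membrane around that prediction loses the protein. In both, expectations from familiar cases exclude unfamiliar ones.

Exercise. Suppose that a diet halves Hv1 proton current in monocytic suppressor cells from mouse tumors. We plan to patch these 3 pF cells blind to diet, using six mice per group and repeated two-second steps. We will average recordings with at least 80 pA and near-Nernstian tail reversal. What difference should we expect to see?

Solution. Inclusion depends on the quantity being compared, and whenever low values are barred, the remaining groups look more alike. The 80 pA floor acts like the probe cutoff, and the reversal window like the cut membrane. Even ordinary monocytic currents are often below 100 pA, with tails so small that leak shifts reversal toward zero. Halving them means more rejections, so the effect will probably be understated, or no treated cells will remain.

These cells need acceptance rules without either criterion. Since long steps also seem poorly tolerated, ramp from −60 to +150 mV in two seconds. Correct every sweep with its own line fitted from −60 to −30 mV, and compare currents near +145 mV. Verify identity through reversible suppression at bath pH 5.7, followed by about 75% block with 200 µM ClGBI.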